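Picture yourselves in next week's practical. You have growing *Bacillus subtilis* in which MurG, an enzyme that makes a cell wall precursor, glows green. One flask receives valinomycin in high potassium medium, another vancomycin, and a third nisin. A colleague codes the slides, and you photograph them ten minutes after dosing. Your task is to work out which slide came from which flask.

Most people look for a diffuse slide and call it valinomycin, reasoning that proteins fall off a depolarized membrane. That will probably lead you to nisin. MurG apparently does not need the potential to bind. It follows fluid membrane domains, and depolarization gathers some of those into patches, probably by clustering MreB. You should expect large foci on all three slides.

So cover the brightest spots with your thumb and look at what is left. Are there still small membrane foci, like those in untreated cells? That suggests valinomycin, though they thin out with time. Have they gone? That suggests vancomycin, which probably draws lipid II away from the remaining membrane. Has the cytosol lit up? Think of nisin. Write down large foci, small foci and cytosolic signal separately, skipping cells that have lost phase density.

These are qualitative patterns from one drug per class. To claim a mechanism, check depolarization with DiSC3(5) and GFP-MinD, and check whether unclustered, membrane-bound MreB moves between frames 30 seconds apart.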